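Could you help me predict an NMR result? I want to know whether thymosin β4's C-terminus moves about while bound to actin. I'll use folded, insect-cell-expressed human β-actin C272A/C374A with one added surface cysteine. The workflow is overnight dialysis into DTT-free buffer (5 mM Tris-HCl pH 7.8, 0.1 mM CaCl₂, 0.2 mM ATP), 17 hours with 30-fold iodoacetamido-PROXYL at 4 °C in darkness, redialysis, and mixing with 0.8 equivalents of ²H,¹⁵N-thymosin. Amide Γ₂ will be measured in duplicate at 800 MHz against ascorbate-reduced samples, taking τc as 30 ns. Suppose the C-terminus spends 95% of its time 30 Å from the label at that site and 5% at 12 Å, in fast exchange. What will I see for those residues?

You should see one peak per residue, near the major state's chemical shift, with a Γ₂ of roughly 27 s⁻¹. Those peaks will be clearly weakened and will recover with ascorbate.

At 800 MHz with τc of 30 ns, Γ₂ is approximately 1.5 × 10⁹/r⁶ s⁻¹, with r in ångströms. That gives about 2 s⁻¹ at 30 Å and 500 s⁻¹ at 12 Å. Fast exchange averages the rates by population, so the major state contributes about 2 s⁻¹ and the minor state about 25 s⁻¹. Interpreted as one fixed distance, the total would suggest 19–20 Å, which matches neither state.

For stray labelling to alter this, an appreciable fraction of actin would need a second label close to these residues. You have removed the two exposed cysteines, and the remaining four are largely buried in folded actin, which calcium, ATP and the cold help preserve. Lysines are mostly protonated at this pH and react far more slowly than an exposed thiol, and redialysis removes free reagent. Even after 17 hours, the introduced cysteine should therefore dominate.

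With essentially complete labelling and binding, expect a C-terminal patch of Γ₂ about thirteen times what the 30 Å position predicts. That excess over the major structure's prediction is the signature of brief visits towards the label, although Γ₂ alone won't separate their population from their distance.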